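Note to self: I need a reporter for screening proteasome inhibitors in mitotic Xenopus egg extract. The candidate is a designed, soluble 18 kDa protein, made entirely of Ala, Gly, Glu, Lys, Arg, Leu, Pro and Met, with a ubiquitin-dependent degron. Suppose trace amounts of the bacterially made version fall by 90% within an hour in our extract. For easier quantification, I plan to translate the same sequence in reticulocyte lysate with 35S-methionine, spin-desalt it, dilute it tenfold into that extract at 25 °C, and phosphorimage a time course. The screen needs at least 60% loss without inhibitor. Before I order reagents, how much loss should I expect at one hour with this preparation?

The bacterial protein loses 90% in an hour in this extract, which corresponds to a half-life of about 18 minutes if decay is exponential. The screen needs a half-life of about 45 minutes or less. The translated version could therefore be degraded two and a half times more slowly and still pass.

The sequence stays the same, so the question is what the lysate adds. With no serine, threonine or tyrosine, ordinary phosphorylation cannot distinguish the preparations, and without cysteine there are no disulfides to differ. Lysines remain available for ubiquitin. Amino-terminal acetylation could differ, but that would matter mainly for a degron requiring a free amino terminus, and nothing given points to one. A small soluble protein is also unlikely to be held tightly by chaperones.

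Reticulocyte lysate has its own ubiquitin system and might consume some product during translation. That would mostly lower the starting signal, against which I normalise anyway. Its hemin can inhibit proteolysis, but desalting and tenfold dilution should leave little active inhibitor. The extract remains at 90% strength, and the labelled substrate is still a trace amount, so neither dilution nor saturation should cost much.

Continued synthesis could hide degradation, since messenger RNA passes through the spin column. However, most free label is removed, and the extract's cold methionine dilutes the remainder. Removal of the initiator methionine could weaken labelling if there were no internal ones, but that concerns detectability more than turnover. Globin runs near 16 kDa and may distort the band, although it is unlabelled and constant across the time course.

I expect about 80 to 85% loss of the full-length band at one hour, with roughly 70 to 90% being plausible, and I would order the reagents. Before ordering I would confirm that the sequence has an internal methionine, and in the first time course I would include a proteasome inhibitor lane to confirm the assay window. I am fairly confident of clearing 60%, though the exact figure is an extrapolation.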